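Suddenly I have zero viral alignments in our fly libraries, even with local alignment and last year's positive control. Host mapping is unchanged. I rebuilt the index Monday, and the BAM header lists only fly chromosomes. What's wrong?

The index you're mapping against doesn't contain the virus. The BAM header lists reference sequences even when they get no reads, so Monday's rebuild almost certainly omitted the viral FASTA, or the pipeline now points to a fly-only index.

1. Run samtools view -H on a BAM and find the index path in the @PG line. List that index's contents with bowtie2-inspect -n, or read chrName.txt for STAR. If it's simply the wrong index, correct the path.

2. Otherwise, concatenate the fly and viral FASTAs again. Check that the viral file isn't empty and that every segment has a unique header starting on its own line.

3. Rebuild under a new name, so old index files can't be picked up, and update the pipeline configuration.

4. Remap last year's positive control from FASTQ with your original settings. Confirm that the virus is in the header and that samtools idxstats on the sorted, indexed BAM gives roughly the old counts.

5. Rerun everything mapped since Monday, clearing cached outputs first.

If the index does contain the virus, check whether you're reading an intermediate host-only BAM or a later step rewrites the header. Mapping the control to the viral FASTA alone is a quick independent check. To prevent a repeat, make the pipeline stop whenever an expected viral contig is missing.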